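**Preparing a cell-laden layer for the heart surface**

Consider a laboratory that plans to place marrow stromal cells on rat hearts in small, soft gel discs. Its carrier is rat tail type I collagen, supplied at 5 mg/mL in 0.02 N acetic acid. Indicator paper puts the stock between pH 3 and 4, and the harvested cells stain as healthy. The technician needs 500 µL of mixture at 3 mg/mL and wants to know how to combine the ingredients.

The usual approach to an acidic carrier is to neutralize it before adding cells, and its flaw is that some carriers clump when given base. The self-assembling peptide PuraMatrix does this, and more cells die in it as a result of the treatment. Sonicating its clumps rescues viability but yields a coat that is lost from a beating heart. That peptide is therefore mixed unneutralized with cells in balanced salts, at 0.8–1.0% final concentration.

Here the carrier is collagen. It stays workable when neutralized on ice and forms its fibrillar network on warming at neutral pH. Neutralizing first is correct, so follow the standard procedure.

1. Chill the collagen, sterile reagents, tubes and tips.
2. Calculate stock volume as final volume × target concentration ÷ stock concentration. Here, 500 × 3 ÷ 5 gives 300 µL.
3. Calculate the base from the supplier's instructions. A common starting amount is 0.023 volumes of 1 N NaOH per volume of collagen, or about 7 µL.
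4. On ice, combine 40 µL of 10× phosphate-buffered saline, 7 µL of NaOH and 53 µL of water.
5. Add the collagen and pipette slowly until the solution is uniform, avoiding bubbles.
6. Spot a little onto narrow-range indicator paper. Adjust to about pH 7.2–7.4 if necessary.
7. Fold in the required cells in 100 µL of cool medium, bringing the total to 500 µL.
8. Dispense promptly into molds and incubate at 37 °C for 30–60 minutes, until set. Cover the discs with warm medium.
9. Stain a spare disc for live and dead cells, then secure the others on the hearts according to the surgical protocol.
10. Confirm in the first animals that the discs remain attached after chest closure.

If the mixture thickens before dispensing, keep it colder and work faster. If it fails to set, recheck the pH and collagen concentration.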